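Why would less sample ever give more signal? I have been reading about PCR on sheep nasal swabs, where tenfold dilution uncovers bacterial carriers that undiluted DNA misses. The extracts contain an inhibitor, possibly background DNA, and weakening it more than repays the loss of target.

Seawater surfactants show a related pattern. Pooling two extracts ought to strengthen a dye measurement, yet negatively charged molecules from one hide positively charged ones from the other, probably by pairing with them. In both cases, the target's companions decide how much of it registers.

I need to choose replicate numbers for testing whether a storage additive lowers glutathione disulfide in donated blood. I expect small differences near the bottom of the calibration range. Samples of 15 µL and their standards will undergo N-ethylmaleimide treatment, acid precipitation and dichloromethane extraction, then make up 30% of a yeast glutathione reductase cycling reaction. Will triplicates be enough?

Before counting tubes, I should ask what else enters with so much extract, because anything that dulls the response also shrinks the difference I am after. My counterpart to the swab inhibitor is probably dissolved dichloromethane, and I can expect about half the rate. Processed standards correct the scale, but if instrument noise dominates, half the signal demands roughly four times the readings. I could wrongly dismiss a useful additive, and dilution would only weaken these faint samples.

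So I will fix the solvent before fixing the replicates. Chloroform and ethyl acetate would lose more, while 1-octanol keeps about 95% of the rate. I will extract 150 µL three times with 750 µL, discard each upper layer, and omit evaporation. Then I will measure the scatter of low samples prepared this way and calculate the replicate number from that.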